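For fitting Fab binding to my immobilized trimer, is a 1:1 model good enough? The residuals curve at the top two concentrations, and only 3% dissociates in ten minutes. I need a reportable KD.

A 1:1 model is the right one for a Fab, but these data won't yet support a reportable KD. A 3% loss in ten minutes implies an off-rate near 5 × 10⁻⁵ per second, which is hard to separate from drift, and you want at least 5% decay, preferably 10%.

I'd rerun with lower trimer loading, five or six Fab concentrations from roughly 100 nM down, and 45 to 60 minutes of dissociation. Subtract both a reference surface and a trimer-loaded buffer blank, then fit globally with a shared Rmax. On BLI, watch for evaporation.

The curved residuals have three likely causes:

- Nonspecific binding at high concentration shows on the reference surface. Add 0.1% BSA and 0.02 to 0.05% Tween 20.
- Crowded or heterogeneous trimer gives a slow second phase. Use sparse, oriented capture through a tag.
- Aggregates or residual IgG add avidity and can fake slow dissociation. Check and purify the Fab by SEC.

For now, refit without the top two concentrations. Stable rate constants are reassuring, but disclose the exclusion, and don't adopt a two-site model just to flatten residuals.

If decay stays under 5%, report KD as an upper limit, dividing the slowest measurable off-rate by your on-rate. For ten minutes, that off-rate is about 10⁻⁴ per second. An exact value may then need a solution equilibrium method such as KinExA.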